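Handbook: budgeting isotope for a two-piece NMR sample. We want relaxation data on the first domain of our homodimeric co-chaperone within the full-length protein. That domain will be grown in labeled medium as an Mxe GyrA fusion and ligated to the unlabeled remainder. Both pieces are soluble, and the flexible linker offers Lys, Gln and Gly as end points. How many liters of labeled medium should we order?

The usual budget picks Lys or Gln from cleavage tables and counts all expressed fusion as usable. At 25–37 °C, however, these junctions can lose nearly half to hydrolysis inside the cells, and that material cannot ligate.

1. End the domain at Gly, which tends to survive expression and still thiolyzes usefully. Clone a backup junction.
2. Grow an unlabeled pilot for six hours at 25 °C, because support for Gly is narrow and labs report mixed results.
3. Compare fusion and free intein on a thiol-free gel, dividing intensities by mass. If losses are high, move the junction or try 18 °C, which also lowers expression.
4. Bind to chitin without thiols. Because Gly can cleave slowly, allow at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4.
5. Trial-ligate near 1 mM. Square the efficiency, since both subunits must react.
6. Divide the dimer required by the fully ligated dimer obtained per liter, using a pilot grown in matching medium. Order at least that volume.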